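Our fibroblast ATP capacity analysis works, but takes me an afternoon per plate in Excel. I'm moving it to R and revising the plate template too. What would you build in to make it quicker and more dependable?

I'd build one script that reads the untouched instrument export and a plate map, then produces a Quarto report, with no pasting. Give the template one row per well: plate, well, cell line, passage, treatment, substrate, biological replicate, injection scheme, cell count, blank status and exclusion reason. Keep buffering power, CO₂ correction and P/O ratios in a settings sheet. If you use respiratory inhibitors plus monensin, include identically treated sugar-free cells, since nonglycolytic signal may survive the corrections, and report their apparent capacity beside the glucose value.

Use readxl and dplyr, selecting cycles by injection label so protocol changes don't break anything. Have the script stop on missing or duplicate wells, and flag drifting blanks, failed injections and negative rates. Plot raw traces and plate heatmaps, and run statistics on biological replicates rather than wells.

Before switching, reproduce two old Excel plates well by well. Keep those as tests, and lock package versions with renv.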